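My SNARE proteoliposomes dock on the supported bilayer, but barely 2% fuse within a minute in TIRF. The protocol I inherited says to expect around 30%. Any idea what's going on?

The likeliest problem is inactive t-SNAREs in the bilayer. Assuming neuronal SNAREs, syntaxin and SNAP-25 readily form dead-end 2:1 complexes, leaving vesicles attached but unable to zipper.

First, preincubate the bilayer with a few micromolar soluble synaptobrevin fragment, and run a protein-free bilayer alongside. If docking persists in both, you're seeing nonspecific sticking. Then work through these:

1. The acceptor complex may be stalled or aggregated. Use fresh protein, assemble with excess SNAP-25, and try a lower surface density. The ΔN complex, stabilized by a short synaptobrevin fragment, is a good positive control.
2. The bilayer may be poor, with defects that trap vesicles. Check by FRAP for nearly complete lipid recovery at roughly 1 µm²/s or faster. If it fails, use freshly cleaned glass. About 5 mol% PEG lipid helps keep proteins off the surface.
3. The vesicles may carry too little synaptobrevin. Check incorporation by flotation and a gel, aiming for about one protein per 200 lipids.
4. You may be missing events. Record from before injection at 20 to 50 ms per frame, since fast fusers vanish early and leave the duds to be counted.

If those don't settle it, test the same proteins in bulk lipid mixing at 37 °C to separate protein trouble from surface trouble. Also check whether the inherited 30% required warming, or synaptotagmin and calcium.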